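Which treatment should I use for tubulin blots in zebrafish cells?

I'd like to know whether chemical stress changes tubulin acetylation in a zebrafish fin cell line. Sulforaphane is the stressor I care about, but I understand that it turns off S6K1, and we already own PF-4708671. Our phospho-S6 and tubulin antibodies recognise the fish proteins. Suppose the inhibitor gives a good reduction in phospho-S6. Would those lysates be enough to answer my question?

**Best answer**

Get some sulforaphane and try it first, and compare the two compounds directly before letting one replace the other.

A reduction in phospho-S6 cannot tell you that they do the same thing. Mouse embryonic fibroblasts given sulforaphane lose phospho-S6, lose S6K1 phosphorylation at Thr389, and gain acetylated tubulin. Unstressed PC3 prostate cancer cells given PF-4708671 also lose phospho-S6, but they gain Thr389 phosphorylation and lose acetylated tubulin. With only the inhibitor, you could get a convincing blot and report the wrong direction for stress.

The drug's effect on acetylation is established in PC3 cells and may not carry over to fish, so check your line as follows.

1. Seed wells from one culture for sulforaphane, PF-4708671 and two controls, each matched to its treatment for solvent and exposure time.
2. Use 10 µM inhibitor for 3 hours as a first attempt, and adjust it for your cells.
3. Blot every sample for phospho-S6, acetylated tubulin and total tubulin.
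4. Check that each compound lowers phospho-S6 against its own control. If you also probe the site corresponding to Thr389, don't take an increase as evidence of a bad inhibitor stock.
5. Divide acetylated by total tubulin in each lane, and see which way each treatment moves that ratio from its control.
6. If phospho-S6 is suppressed by both but the ratios diverge, conclude that the inhibitor does not mimic sulforaphane in your line.

When writing up, avoid saying that an inhibitor effect proves acetylation needs S6K1 catalysis. A compound that changes the kinase's phosphorylation along with its activity could also disturb a non-catalytic function, and the drug alone cannot separate those possibilities. Place the sulforaphane order, and let those lysates answer your stress question.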